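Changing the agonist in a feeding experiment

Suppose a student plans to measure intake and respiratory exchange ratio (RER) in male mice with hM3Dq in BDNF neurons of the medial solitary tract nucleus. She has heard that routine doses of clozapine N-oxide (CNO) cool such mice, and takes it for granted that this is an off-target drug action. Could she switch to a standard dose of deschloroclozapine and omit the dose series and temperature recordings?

Changing the agonist cannot replace those checks. In this preparation, energy expenditure and temperature fall as CNO approaches 1 mg/kg. Off-target actions could contribute, but higher doses probably drive the targeted neurons harder and push the mouse towards a torpor-like state. If so, another agonist that drives them equally hard could produce the same suppression, and intake and RER recordings would miss it.

Her assumption can be tested. She should give saline and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneal CNO to both hM3Dq mice and receptor-negative littermates, watching expenditure and temperature closely for the first few hours. Comparable suppression in both groups implicates the drug. Suppression confined to receptor-bearing mice implicates the neurons.

There is also an established way to avoid the cooling. In males at 22 °C, 0.03 mg/kg CNO lowers intake and RER without detectable overall suppression. A replacement agonist would need a dose series of its own. Whichever compound she uses, she should build her feeding claim on an effective dose that preserves both expenditure and temperature.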